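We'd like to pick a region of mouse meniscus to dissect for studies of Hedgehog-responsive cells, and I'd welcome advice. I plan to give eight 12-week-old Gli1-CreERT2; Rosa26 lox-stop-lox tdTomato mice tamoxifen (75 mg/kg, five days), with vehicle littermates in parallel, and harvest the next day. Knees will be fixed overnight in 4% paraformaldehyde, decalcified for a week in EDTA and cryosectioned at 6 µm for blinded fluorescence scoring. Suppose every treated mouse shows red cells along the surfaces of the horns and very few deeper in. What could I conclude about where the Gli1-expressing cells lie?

The red label records Cre activity, so it is worth asking whether it could mark cells that do not express Gli1. For that to create your pattern, recombination would have to occur without tamoxifen, or the driver would have to be active in the wrong cells. Your vehicle littermates reveal the first directly. The second is unlikely because the standard Gli1-CreERT2 allele is a knock-in controlled by the endogenous locus. Harvesting a day after the last dose also leaves little time for labelled cells to migrate or produce many descendants in this slowly renewing adult tissue. Recombination will miss some cells, especially weak expressers, so read the result as showing where expression is concentrated.

With vehicle sections essentially dark and the same distribution in all eight mice, you can conclude that Gli1-expressing cells at 12 weeks lie mainly in the superficial layer of the meniscal horns, with few in the interior. The horn surfaces are the region to dissect for Hedgehog-responsive cells.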